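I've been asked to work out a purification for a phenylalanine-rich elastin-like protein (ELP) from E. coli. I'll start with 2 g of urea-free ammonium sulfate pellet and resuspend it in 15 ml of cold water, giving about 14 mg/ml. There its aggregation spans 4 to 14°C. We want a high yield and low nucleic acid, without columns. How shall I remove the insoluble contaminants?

A cold spin is the obvious route, but it would sit right at the beginning of my product's transition. Anything partly aggregated divides between pellet and liquid, and the pellet's share probably grows because more particles have time to arrive.

So I needn't write this ELP off as insoluble, but a half-hour spin could put about a third in the waste. Two minutes should cost a fifth or less, going by thin evidence from another construct.

I'll therefore adjust time before chemistry. Urea at 4 M can push the transition past 50°C, leaving me nothing to collect on warming. I'll spin aliquots at 4°C and 17,000 g for 2, 5 and 10 minutes, compare volume-corrected ELP bands in both fractions, and give the batch the shortest spin that clears the contaminants. Then I'll warm the supernatant and pellet the product at 25°C.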